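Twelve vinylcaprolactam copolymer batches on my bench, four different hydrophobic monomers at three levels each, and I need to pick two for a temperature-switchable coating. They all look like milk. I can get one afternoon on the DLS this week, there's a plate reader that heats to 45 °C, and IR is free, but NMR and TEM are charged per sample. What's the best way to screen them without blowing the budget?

Screen all twelve by turbidity on the plate reader, then take the best four to DLS. Dilute in your coating's working medium to an absorbance of about 0.2 to 0.5 at 600 nm, and read triplicates from room temperature to 45 °C in 2 °C steps, allowing five to ten minutes each. Cool and reread, looking for a sharp, reversible change near your target. Chill any flat ones before rejecting them, as they may already be collapsed.

On the DLS, one cold and one hot size each will separate shrinkage from aggregation. IR on dried samples gives a rough comonomer ranking within each series. In batches that stay flat, check whether the lactam band is weak, since a fast-reacting hydrophobic comonomer at high loading may form normal-looking particles with little vinylcaprolactam in them.

Before choosing, dry the finalists onto your substrate and dip them in cold and warm water to see which stay put and still switch. Pay for NMR on the two winners only, and skip TEM.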